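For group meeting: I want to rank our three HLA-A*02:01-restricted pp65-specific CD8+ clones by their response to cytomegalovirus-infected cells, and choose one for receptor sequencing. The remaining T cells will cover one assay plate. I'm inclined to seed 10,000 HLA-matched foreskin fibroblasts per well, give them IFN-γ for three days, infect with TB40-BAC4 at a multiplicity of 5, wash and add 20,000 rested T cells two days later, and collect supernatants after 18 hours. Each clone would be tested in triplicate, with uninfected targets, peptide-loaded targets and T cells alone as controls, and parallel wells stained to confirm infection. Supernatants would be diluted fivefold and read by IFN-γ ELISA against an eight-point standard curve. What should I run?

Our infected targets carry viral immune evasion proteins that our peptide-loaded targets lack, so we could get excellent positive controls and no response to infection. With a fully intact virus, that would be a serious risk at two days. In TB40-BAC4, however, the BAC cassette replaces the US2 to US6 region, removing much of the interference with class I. Counting lost genes is less useful than asking whether the one left acts on our allele. US11 degrades HLA-A2, so all three clones could go silent together. Whether priming overcomes this had to be found by trying it: with TB40-BAC4, pp65-specific cells added two days after infection can give only background despite IFN-γ. Limited pp65 supply combined with US11 is a suggested cause. Support is narrow, and other labs see recognition with different effectors, doses and timing, so we need to check our own system while securing another way to choose.

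Let's retain the 36 planned wells and add five tenfold peptide dilutions in duplicate for each clone, bringing the plate to 66. We'll assay infected and uninfected supernatants neat so that small responses survive. If infection produces a clear signal, it decides the ranking. If it produces none despite good infection staining and peptide responses, we'll suspect poor presentation and sequence the clone with the lowest half-maximal peptide dose, noting that its recognition of infected cells is unproven.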